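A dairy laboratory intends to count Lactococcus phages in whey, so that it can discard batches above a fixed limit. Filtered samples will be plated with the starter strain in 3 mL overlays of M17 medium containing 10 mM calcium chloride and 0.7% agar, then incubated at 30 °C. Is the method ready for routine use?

Many dairy phages need calcium, but the medium already supplies it. The less obvious issue is that the material holding the sample in place is also the material its signal must cross. Making such a support firm can hinder spread until some events are too small to score.

In this assay the support is the overlay, and the events are plaques. With a T5-like coliphage, conventional agar concentrations can depress counts severalfold, probably by limiting diffusion. If the whey phages respond similarly, batches over the limit could be accepted. That is only a suspicion, because the phages, host and layer thickness all differ.

The laboratory should settle it before adopting the method. Taking 0.3% ordinary agar as the starting candidate, it should plate one whey dilution series at 0.2%, 0.3%, 0.5% and the proposed 0.7%, in duplicate, in three independent trials. This should reveal where counts stop rising as the gel softens. Dilute agarose is no automatic improvement, as it can give smaller and fewer plaques than equally dilute agar. Choose the softest overlay on the plateau that sets reliably and keeps plaques separate, and fix that recipe for all batches.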